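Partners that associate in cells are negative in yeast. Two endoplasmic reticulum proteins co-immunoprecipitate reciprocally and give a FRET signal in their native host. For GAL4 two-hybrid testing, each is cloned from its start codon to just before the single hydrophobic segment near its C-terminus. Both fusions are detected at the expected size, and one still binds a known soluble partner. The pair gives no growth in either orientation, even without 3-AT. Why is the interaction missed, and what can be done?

Most likely, the truncations removed what holds the pair together. A single hydrophobic segment near the C-terminus suggests that both proteins are tail-anchored, and such anchors can bind each other directly within the bilayer. They also concentrate and align the cytosolic domains, so a contact that is stable on the ER may be too weak in solution. Expression and binding to the soluble partner show that one fusion works, but say nothing about the missing segments.

First, repeat the GAL4 test with both proteins full length, through their native stop codons, with the GAL4 domains on the N-termini. Tail-anchored ER fusions can still activate the reporters, possibly by reaching the inner nuclear membrane, though not every pair will. Test them intact, singly truncated and both truncated, in both orientations, on histidine and adenine selection. Include empty vectors and an unrelated tail-anchored ER protein to reveal sticky helices. If only anchored pairs grow and the controls are negative, the signal requires the anchor region. That does not prove contact between the helices, since deletion also changes localization.

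To find out why the anchors matter, repeat the co-immunoprecipitation or FRET in the native host, comparing full-length proteins, your truncations, and versions carrying an unrelated ER tail anchor. If the swapped proteins still reach the ER but no longer associate, the native anchor sequence matters. If the swaps bind and the truncations do not, membrane attachment is what counts. Fluorescent proteins fused to the anchors alone will show whether those segments are sufficient.

If the intact GAL4 fusions fail, move to split-ubiquitin with full-length proteins. Put both the Cub-transcription factor module and NubG on the N-termini, since C-terminal tags would face the lumen or disrupt insertion. Use wild-type NubI to confirm that the bait is accessible, and an unrelated ER protein fused to NubG as the negative control.

If the truncations still associate in the native host, the next suspect is a bridging protein or modification that yeast lacks, as neither co-immunoprecipitation nor FRET proves direct contact. Mass spectrometry of the precipitate can identify a candidate to coexpress in a three-hybrid test. Less likely, the fusion with no positive control is misfolded or excluded from the nucleus, which calls for new boundaries or moving the GAL4 domain to the truncated protein's other end.

Should yeast remain negative, use split luciferase in the native cells, or reconstitute the purified proteins in liposomes to establish direct binding.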